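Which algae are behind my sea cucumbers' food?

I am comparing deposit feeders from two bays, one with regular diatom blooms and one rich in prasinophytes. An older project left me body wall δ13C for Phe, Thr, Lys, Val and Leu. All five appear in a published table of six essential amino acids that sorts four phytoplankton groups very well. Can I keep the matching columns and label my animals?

Check the sixth column first. If it is isoleucine, deleting it will probably remove your ability to distinguish diatoms from prasinophytes, although the software will go on printing labels. Deleting lysine would be much less damaging. Loadings can mislead here, because isoleucine can be essential without dominating the first discriminant axis.

This behaviour has thin documentation and no established error rate, so try it on your table. Calculate δ13C minus the sample's own mean across all six amino acids, drop one centred column, and run linear discriminant analysis with leave-one-out validation. Repeat from the raw values using only your five. Now compare the two confusion matrices where diatoms and prasinophytes are mistaken for each other.

If the pair stays distinct, centre your animals over those five and proceed. Otherwise, get isoleucine measured. With no tissue left, you can pool the pair, but comparing the bays one centred amino acid at a time will tell you more.

Also check distances from the clusters, since sediment contains foods absent from your references. Labels indicate resemblance and cannot give dietary shares.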